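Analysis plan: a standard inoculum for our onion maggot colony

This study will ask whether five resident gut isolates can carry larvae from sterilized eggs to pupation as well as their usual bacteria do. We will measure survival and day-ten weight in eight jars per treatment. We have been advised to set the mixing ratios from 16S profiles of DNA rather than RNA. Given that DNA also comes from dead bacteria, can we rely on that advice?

Yes. In onion maggots, gut strains combined in roughly their DNA proportions support normal survival, dead cells notwithstanding. Combined in RNA proportions, they give poorer survival than no bacteria. Which profile lies closer to true cell numbers is unsettled, but our choice rests on how the larvae fare.

We will divide each isolate's DNA read count by the total for all five to obtain its fraction of the volume. Separate cultures will be adjusted to 10^7 CFU/mL in PBS, combined in those fractions, and applied at 1 mL per 100 sterilized eggs.

Since laboratories report differing outcomes from DNA and RNA comparisons, we will confirm our own mixture against eight natural-community jars and eight germ-free jars. Survival and weight will be compared with the jar as the unit of analysis. Hatch will play no part, because a harmful mixture leaves it unchanged.

Survival below the germ-free jars will be read as harm, and any clear shortfall from the natural jars will prompt new ratios or strains. If survival and weight match the natural jars, the mixture becomes our standard.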